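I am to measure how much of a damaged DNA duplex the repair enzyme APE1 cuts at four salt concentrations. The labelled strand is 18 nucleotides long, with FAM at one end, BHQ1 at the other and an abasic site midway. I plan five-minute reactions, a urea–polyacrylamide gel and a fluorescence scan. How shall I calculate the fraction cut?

I need the relative brightness of two species, and the obvious source, a dye-distance calculation, describes molecules that haven't been through my separation. A borrowed response factor makes the new case look like the one it came from. RNA methylation mapping has this trouble: equally methylated sites can disrupt a copying enzyme very differently, possibly because of folding, so one site's calibration misreads another.

Here I would be assuming that the uncut strand stays dark. If it brightens, I'll overcount it and understate APE1 activity at every salt concentration.

BHQ1 can lose most of its quenching during denaturing electrophoresis, probably by being chemically altered, leaving a short intact RNA over half as bright as its product. For my DNA that is only a suspicion, but two lanes should settle it. I'll run equal moles of uncut and completely cut strand, scan unstained, and take f as cut signal over uncut signal. Each sample's fraction is then P/(P + f × S), using its background-subtracted product and substrate bands.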